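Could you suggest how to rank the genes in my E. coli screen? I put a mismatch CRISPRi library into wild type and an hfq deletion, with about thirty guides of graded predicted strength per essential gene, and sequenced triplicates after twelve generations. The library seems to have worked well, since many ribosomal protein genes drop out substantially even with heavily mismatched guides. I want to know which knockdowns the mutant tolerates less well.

Those ribosomal genes that deplete with heavily mismatched guides deserve attention. Their curves probably sit on the fitness floor in both strains at most strengths. Extra sensitivity in the mutant could then appear only among the weakest guides, and ranking by area between curves would dilute it.

Using log2 fold changes relative to non-targeting controls, fit a logistic curve against predicted strength, scaled 0 to 1, for each gene and strain. Permit negative midpoints and do not pin the curve to the origin.

Take mutant minus wild type twice, once averaged over all strengths and once at strength zero. Bootstrap both differences, including replicate variation, and **report every gene for which either 95% interval excludes zero**. Negative values mark poorer tolerance. Adjust across both sets of tests for false discovery control, and never filter the zero-strength hits by area.

Support for such hits is still limited, so confirm that several weak guides agree and have measurable counts. Retest your favorites individually, expecting a weak guide to distinguish the strains and a strong one to impair both.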